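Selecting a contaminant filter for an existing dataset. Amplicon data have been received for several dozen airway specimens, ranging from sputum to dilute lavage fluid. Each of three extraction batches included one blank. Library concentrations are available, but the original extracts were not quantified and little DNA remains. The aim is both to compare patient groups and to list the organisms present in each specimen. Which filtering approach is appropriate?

Use decontam's frequency method as the main screen, with the blanks as supporting evidence. Library concentrations are suitable provided they were measured before normalisation, and the range from sputum to lavage helps reveal contaminants, which rise in relative abundance as concentration falls. Three blanks are too few for a dependable prevalence test.

Start at the default threshold of 0.1 and inspect the plots for flagged and abundant variants. Check within each specimen type and batch, because genuine lavage organisms can otherwise look like contaminants. Do not remove everything found in the blanks, as Streptococcus, Prevotella or Pseudomonas may have leaked in from real specimens.

For the group comparison, include specimen type and batch in the model, and repeat it unfiltered and at a stricter threshold, such as 0.3. No filter can rescue groups that are completely confounded with batch.

The organism lists need more caution, since trace contaminants enter PCRs at random and can escape both decontam and the blanks. If the blanks share a dominant non-airway contaminant, ideally confirmed by replicate PCRs, use its unfiltered abundance in each specimen as a yardstick. Accept taxa above it, omit those below about 20% of it (a starting value), and label those between as likely only if absent from all blanks. Without a yardstick, dilute specimens need replicate PCRs, or their detections remain uncertain. Report specimens resembling the blanks as indeterminate.

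If the concentrations were normalised or have plateaued, spend the remaining DNA on 16S qPCR, which needs only 1 to 2 µl per reaction. Failing that, review taxa manually against the blanks and published reagent contaminant lists. Otherwise, save it to confirm the most important detections by targeted PCR.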